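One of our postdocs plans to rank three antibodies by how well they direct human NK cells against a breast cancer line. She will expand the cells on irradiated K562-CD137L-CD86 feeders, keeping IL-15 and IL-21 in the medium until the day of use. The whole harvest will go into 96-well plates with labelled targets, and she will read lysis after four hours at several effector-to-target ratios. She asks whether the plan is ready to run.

It is ready. Supplying cytokines to the end becomes a concern when cells expanded this way are injected into NOG-IL-15 mice, particularly irradiated ones. Those animals lose weight for a short time, by an amount that varies with the donor. For such transfers, the cells are washed and spend their last two to four days without cytokines, and the benefit is checked in house because it is not consistent between labs.

Her entire harvest goes into plates. With no animal receiving the cells, there is no weight loss to prevent, and a rest would add a step that her question doesn't require. Keeping NK cells in cytokines until a killing assay is ordinary practice.

The ranking depends on the usual controls. She should test all three antibodies on the same cell batch at matched concentrations and viable cell ratios. Wells without antibody will show baseline killing, while spontaneous and maximum lysis wells will set the scale.

She should maintain IL-15 and IL-21 as planned and run the assay on harvest day.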